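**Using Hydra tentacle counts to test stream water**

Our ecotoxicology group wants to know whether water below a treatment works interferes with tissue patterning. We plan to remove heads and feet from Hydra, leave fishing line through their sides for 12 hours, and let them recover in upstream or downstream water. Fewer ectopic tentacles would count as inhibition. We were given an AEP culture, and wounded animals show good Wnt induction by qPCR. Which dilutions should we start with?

**Best answer**

Settle the strain before choosing dilutions. An inhibition assay needs a baseline that can fall, and AEP can give essentially no ectopic tentacles even in clean medium. Harmless and harmful samples would then look identical. Wnt induction offers no reassurance, since it occurs in AEP as well as in Basel and 105, which do grow ectopic structures.

Obtain Basel and try it beside your culture in clean medium. Impale the mid-column directly after removing both ends, withdraw the line at 12 hours, and count ectopic tentacles per polyp four days after injury. Impaled intact polyps provide the negative control. The strain difference has not been widely replicated, so use these counts to confirm it and set your group sizes.

Next, check that you can detect inhibition. Recovery in 5 µM iCRT14, which interferes with TCF-dependent transcription, should give fewer tentacles than recovery in 0.05% DMSO.

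Once both checks work, test a broad dilution series of each water on the responsive strain, with a clean-medium group in every run.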